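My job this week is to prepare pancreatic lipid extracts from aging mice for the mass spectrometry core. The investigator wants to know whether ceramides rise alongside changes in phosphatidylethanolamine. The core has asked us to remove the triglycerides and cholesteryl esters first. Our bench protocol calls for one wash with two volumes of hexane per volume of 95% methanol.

That much water would preserve my phosphatidylethanolamine but push ceramides into the discarded hexane. Against water-free methanol, I would lose more than half their signal, across short and long chains alike. Omitting water entirely would leave noticeable fat behind.

I will therefore make the methanol phase with 20 µL of water and 980 µL of anhydrous methanol, partition once against 2 mL of hexane, and keep the lower layer. At 2% water, most storage fat still leaves, the phospholipids stay, and the ceramide penalty shrinks to roughly a quarter.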